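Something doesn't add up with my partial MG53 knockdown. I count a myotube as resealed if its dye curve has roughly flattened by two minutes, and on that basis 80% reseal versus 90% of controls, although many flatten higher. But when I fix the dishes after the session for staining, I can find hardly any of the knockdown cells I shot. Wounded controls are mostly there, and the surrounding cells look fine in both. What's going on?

My best bet is that many of the knockdown cells you score as resealed are dying and detaching. A flat curve only means that the signal has stopped rising, which also happens when dye binding or the detector saturates, or bleaching balances entry. After partial knockdown, high plateaus are hard to classify, so 80% could be hiding a substantial repair defect.

They could also be sealing late or temporarily, having admitted enough calcium to hypercontract and die afterwards. Less likely, they survive but grip the glass poorly and wash off during fixation. Healthy neighbours and retained controls argue against a general culture or handling problem.

First check your existing images for saturated pixels, swelling and retraction. Compare plateau heights for the cells you recovered and those you lost, including controls. If the missing ones flattened highest, your criterion is probably counting badly damaged cells as successes.

Next session, make each cell's fate at one hour your main endpoint. Photograph and number the targets and some unwounded neighbours on gridded dishes, wound about ten cells per group, and revisit them at 5, 15, 30 and 60 minutes. Score every cell as attached or missing, whatever its trace showed.

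Detachment doesn't track failed repair in every setup, so check that it does for MG53. Add a spectrally separate impermeant dye, such as DRAQ7, about five minutes after wounding. Prompt nuclear staining means the membrane is still open, while exclusion followed by staining suggests reopening or delayed death. Photograph before and after gentle fixation, since unstained cells that vanish only then point to adhesion. Also wound a few in calcium-free buffer with EGTA. If those curves flatten too, flattening cannot be your test for resealing.

Report the fraction lost against scrambled controls, building to about 100 cells per group over five experiments. Alongside, class the dye curves as repaired (low plateau), unrepaired (large continuing rise) or undetermined. Treat the staining cautiously because it represents only survivors. If you need wounded knockdown cells for staining, fix within a few minutes of injury or reduce the laser dose in both groups.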